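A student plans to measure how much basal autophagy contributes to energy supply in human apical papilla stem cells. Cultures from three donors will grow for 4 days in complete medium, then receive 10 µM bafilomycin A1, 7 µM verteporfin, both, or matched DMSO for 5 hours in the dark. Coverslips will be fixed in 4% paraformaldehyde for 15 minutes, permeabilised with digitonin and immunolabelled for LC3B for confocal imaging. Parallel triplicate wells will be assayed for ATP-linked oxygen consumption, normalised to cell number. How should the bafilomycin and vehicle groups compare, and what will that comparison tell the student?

I can picture this experiment looking entirely successful. Bafilomycin blocks lysosomal acidification, LC3B puncta accumulate, ATP-linked oxygen consumption falls, and the DMSO wells look healthy. The student then credits the lost respiration to autophagy. If that were wrong, which step would the controls have missed? It would be the assumption that the drug reaches respiration only through autophagy. LC3B staining shows that turnover was blocked, but says nothing about what else was hit.

So I check the dose. Bafilomycin inhibits the V-ATPase at nanomolar concentrations, and about 10 to 100 nM is usual for blocking flux. The planned 10 µM is at least a hundred times that. From the high nanomolar range upwards, it can act as a potassium ionophore, swelling and depolarising mitochondria and partly uncoupling them. That directly reduces the oligomycin-sensitive respiration being measured, and five hours is ample time.

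Would this be large compared with the real signal? In complete medium, glucose and glutamine are plentiful, so I would expect a five-hour interruption of recycling to remove little fuel. Even modest direct mitochondrial damage could exceed that. Normalising to cell number won't correct it, because injured cells still count. Verteporfin doesn't settle it either, since at 7 µM it has its own effects on YAP and protein handling, even in darkness.

I therefore expect more LC3B puncta and lower ATP-linked oxygen consumption with bafilomycin than with vehicle, but the drop will probably reflect mostly direct mitochondrial toxicity and cannot be read as autophagy's share of energy supply. I would titrate down to the lowest dose that blocks flux, check membrane potential and proton leak, and compare with ATG5 or ATG7 depletion. If 10 µM still lowers respiration in autophagy-deficient cells, that would confirm an effect independent of autophagy.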